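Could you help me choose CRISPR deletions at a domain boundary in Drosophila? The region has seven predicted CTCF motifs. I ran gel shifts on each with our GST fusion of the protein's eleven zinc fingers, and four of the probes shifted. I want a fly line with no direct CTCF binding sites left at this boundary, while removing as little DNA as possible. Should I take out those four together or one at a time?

The isolated fingers of fly CTCF can leave a probe unshifted even though the whole protein binds it, so your other three motifs are still candidates. Deleting four could leave real sites behind. Before ordering guides, express full-length GST-CTCF in E. coli, which yields active protein, and check that it is intact. Retest all seven probes alongside a known site, an unrelated probe and GST alone. If the controls are clean, add every newly shifted site to your deletion design. Omit a motif only if it stays unshifted throughout a full-length titration that shifts the known site.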